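What if a procedure removes the thing it is meant to observe?

A binding sensor follows the mass on a chip. Antibody fragments attached by one tag can apparently escape when antigen flows in, by an unknown route, and the sinking signal exaggerates how fast the antigen unbinds.

An aphid can be frozen mid-meal to reveal where its mouthparts lie, but pouring liquid nitrogen directly on it tends to carry it away. The triggers differ, yet both measurements rely on a weak hold outlasting an incoming liquid.

**Exercise**

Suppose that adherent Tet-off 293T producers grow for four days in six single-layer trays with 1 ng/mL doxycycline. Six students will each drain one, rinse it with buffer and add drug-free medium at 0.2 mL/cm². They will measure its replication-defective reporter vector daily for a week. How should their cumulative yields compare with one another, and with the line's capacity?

**Solution**

Everything measured depends on a lightly attached layer staying through a rinse. The buffer meets the cells as the nitrogen meets the aphid, and a falling titer, like the sinking sensor signal, is easily misread when part of its source has gone. Expect totals that tend to fall short and differ among students, probably because of disturbed cells. This could be mistaken for uneven induction.

The rinse is unnecessary, since at this dose changing the medium is enough to lift repression. Students should only drain gently and immediately add warm drug-free medium, pouring slowly. They should discard and refeed at 24 hours, then harvest daily from 48 hours until detachment is substantial.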